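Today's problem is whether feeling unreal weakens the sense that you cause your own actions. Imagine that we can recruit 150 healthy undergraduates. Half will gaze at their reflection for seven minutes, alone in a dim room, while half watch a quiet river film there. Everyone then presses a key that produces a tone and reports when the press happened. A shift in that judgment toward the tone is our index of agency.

Each score we collect comes from a person who has just spent seven minutes doing something, and that includes the controls. Picture them sitting still, alone, in poor light, watching water drift past. They become absorbed. Those with average or high trait dissociation also tend to feel detached from themselves or their surroundings, which we call depersonalization/derealization, or DPDR. Passive immersion may be the reason, though that isn't established. We would be comparing a stronger induction with a weaker one, and might lose very roughly half our effect.

So here is the decision that matters most. Have the controls read. Put up a neutral article about Dutch painting, keep the room, light, and duration identical, and say, "Please read this article until I ask you to stop." If you want the river, make it a third arm.

Next, assess trait dissociation on a different day. Measure DPDR and absorption separately at baseline, after the seven minutes, and after the keypresses. Run that task at once and keep it short, because the feeling may be gone in ten minutes. You needn't warn people about facial illusions, which brings no reliable benefit. Do add an agency questionnaire, since high dissociators can report reduced agency even after reading.

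Write down your predictions. In average and high dissociators, mirror and river should raise DPDR, reading should barely move it, and all three should raise absorption. Low dissociators may show no DPDR change.

Fit a repeated-measures model of condition × time × trait. Contrast reading with the other two arms, and then river with mirror.

Finally, inspect your readers at low, average, and high trait levels. Evidence for this control, and for the timing effect, is modest and comes from students. If your readers' DPDR rises, finding no group difference leaves our question open.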